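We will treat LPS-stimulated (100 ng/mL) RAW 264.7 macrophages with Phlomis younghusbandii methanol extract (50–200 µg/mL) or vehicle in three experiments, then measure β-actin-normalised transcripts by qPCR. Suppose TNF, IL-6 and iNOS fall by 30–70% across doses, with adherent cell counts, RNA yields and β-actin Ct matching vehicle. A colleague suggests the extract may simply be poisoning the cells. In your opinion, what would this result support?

Your colleague's concern is reasonable, since crude extracts can be toxic at 200 µg/mL and dying macrophages transcribe poorly. But for cell loss to explain a 30–70% fall, you would expect fewer adherent cells, less RNA and a later β-actin Ct. Those all match vehicle, and normalisation would largely cancel simple cell loss anyway. Counts and yields are especially useful here, because loading equal amounts of RNA could keep the Ct steady by itself.

If the conclusion did prove wrong despite those controls, the likeliest blind spot would be cells that are injured but still attached. Ribosomal RNA and β-actin mRNA are long-lived, so an early, general slowdown in transcription could lower induced transcripts first. That would have to be substantial, yet cause no detectable loss of cells or RNA even at four times the lowest dose. It is possible, particularly with a short exposure, but nothing in your results points to it. A membrane integrity assay and an unrelated short-lived transcript would address it if you later want to claim selectivity.

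Plant polyphenols carried into the RNA could also inhibit reverse transcription or PCR. However, removing the medium and purifying the RNA should leave little behind, and enough inhibition to matter should delay β-actin too.

I would take the result as support that the extract reduces LPS-induced TNF, IL-6 and iNOS mRNA in RAW 264.7 cells at concentrations causing no evident cell loss. That is anti-inflammatory activity at the transcript level, and poisoning is an unlikely explanation. Report the counts, yields and Ct values alongside it. The result doesn't identify where the extract acts, and measuring secreted TNF, IL-6 and nitrite would be the natural next step to see whether the mediators fall too.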